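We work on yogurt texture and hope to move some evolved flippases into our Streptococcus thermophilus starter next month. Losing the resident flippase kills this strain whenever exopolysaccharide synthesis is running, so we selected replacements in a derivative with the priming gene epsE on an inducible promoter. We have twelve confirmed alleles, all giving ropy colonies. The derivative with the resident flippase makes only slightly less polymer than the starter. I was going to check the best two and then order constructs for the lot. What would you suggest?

Test all twelve with epsE under its own promoter before committing, and allow for losing more than half. Your polymer comparison describes cells with an efficient flippase. A weak replacement may only just survive the induced pathway, and the small difference in yield is no measure of the added strain it will face. Two alleles cannot speak for the others, and there is too little evidence to quote a dependable transfer rate.

1. Measure polymer per cell mass, colony size and cell shape for each allele, alongside the starter and the derivative with the resident flippase. Ropiness can conceal poor yield.
2. Give the starter an inducible second copy of its flippase, leaving epsE alone.
3. With inducer present to avoid selecting suppressors, swap each allele into the original flippase locus, preserving the promoter and ribosome-binding site.
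4. Spot serial dilutions with and without inducer, including resident and unevolved foreign flippases. Compare colony sizes and divide uninduced counts by induced counts.
5. Where growth holds up, remove the second copy to rule out leakage, and verify polymer production.

Report these results separately from the original rescue.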